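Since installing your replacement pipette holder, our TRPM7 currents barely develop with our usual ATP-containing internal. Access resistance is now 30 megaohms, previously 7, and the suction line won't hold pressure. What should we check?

The likeliest cause is an air leak at the holder. Weak suction gives incomplete break-in, and at 30 megaohms cellular Mg washes out slowly, so TRPM7 barely develops.

1. Check that the gasket matches your glass's outer diameter, sits the right way round and isn't cracked, with the cap finger-tight.
2. Check the seal where the silver wire passes through, then the tubing on the side port. Trim any stretched end.
3. Fit a pipette with a melted-shut tip, apply pressure and close the line. If pressure falls, clamp the tubing beside the holder. If it then holds, the holder is leaking; otherwise, check the tubing and valve.

Keep your internal unchanged, as currents should return with access below 10 megaohms. If correctly sized seals still leak, refit the old holder and request an exchange.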